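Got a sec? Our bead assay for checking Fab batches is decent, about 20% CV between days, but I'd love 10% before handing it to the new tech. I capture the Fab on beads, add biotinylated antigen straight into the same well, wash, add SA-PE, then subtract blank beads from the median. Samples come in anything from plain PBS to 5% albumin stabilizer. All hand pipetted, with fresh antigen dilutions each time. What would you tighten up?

I'd first add a wash between Fab capture and antigen. At present, antigen binds in whatever buffer the sample came in, and uncaptured Fab can compete for it and then get washed away. Two washes in PBS with 0.1% BSA and 0.05% Tween 20 should deal with both.

Then I'd tighten these, in order:

1. Make single-use antigen aliquots. Fresh dilutions add a new pipetting error each day, so freeze one batch with carrier protein at a concentration that needs just one dilution. Keep transfers above 10 µL and dispense from a master mix.

2. Run a reference Fab on every plate. Aliquot a good batch and report blank-subtracted results as a percentage of it. This cancels much of the shared variation from reagents and the instrument, and may be your biggest gain between days.

3. Match the capture conditions. Dilute every Fab to the same concentration in assay buffer, ideally enough to saturate the beads. Keep bead number fixed and vortex just before dispensing.

4. Fix the timing. Reasonable starting points are 30 minutes for capture, 60 for antigen and 20 for SA-PE, with shaking, followed by a prompt read. Keep SA-PE in excess, but antigen near its EC50 so weaker binding still shows.

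5. Run duplicates and collect at least a few hundred single beads per well, with fixed instrument settings.

To check the wash helps, run one Fab in PBS and in 5% albumin, with and without it. On cells, that much albumin during antigen binding can raise the specific SA-PE signal, and if the same happens on beads, blank subtraction won't remove it. If a gap remains after washing, the stabilizer is probably affecting capture, so dilute further or match albumin across samples.

Then have the new tech run three batches on three to five days. Poor duplicates point to pipetting or washing, while whole plates shifting together point to reagents, timing or the instrument. Around 10% is a realistic goal for the normalized result, but keep charting the reference's raw signal so normalization doesn't hide a failing reagent.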